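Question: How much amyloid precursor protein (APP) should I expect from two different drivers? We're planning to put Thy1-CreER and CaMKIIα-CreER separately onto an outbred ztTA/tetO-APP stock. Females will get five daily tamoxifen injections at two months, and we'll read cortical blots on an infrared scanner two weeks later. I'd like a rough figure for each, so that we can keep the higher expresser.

Best answer: Both arms of your comparison pass through the same middleman. Whenever a signal is handed along like that, the final yield depends on every transfer working in that exact combination. A good reputation from another setting doesn't guarantee it, and if the shared part fails, differences upstream become invisible.

Your middleman is ztTA, which is meant to turn Cre activity into tTA and so into APP. If it doesn't, you will get two matching sets of endogenous bands, and may discard two perfectly good drivers.

That is the result I'd provisionally expect. Although ztTA has the powerful CAG promoter and beats ROSA-LNL-tTA with a fluorescent reporter, it can leave tetO-APP undetectable in cortex with either of your drivers. ROSA-LNL-tTA gives a little over twice endogenous APP in cortex with both, and up to about threefold in hippocampus. No one knows why, and the evidence is thin enough that your stock could behave differently.

Build the comparison on ROSA-LNL-tTA if you can. If you're committed to ztTA, first induce about four triples per driver, keeping untreated triples and nontransgenic littermates as controls. Use 6E10 and a known positive lysate to ask whether human APP is present at all. Rank the drivers by total APP, using Y188, only if it is, and otherwise change converters.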